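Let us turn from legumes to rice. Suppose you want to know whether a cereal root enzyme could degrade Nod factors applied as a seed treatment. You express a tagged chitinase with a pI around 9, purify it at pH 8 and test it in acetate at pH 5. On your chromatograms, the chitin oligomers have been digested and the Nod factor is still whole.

What have you learned about Nod factors? Less than you think, because routine conditions can conceal that activity even when chitin digestion works. Before accepting the negative, do three things together. Extract cold at pH 7.5, further from the isoelectric point. Give the eluate an equal volume of glycerol at once, and neutralise it. Then assay it fresh in phosphate at pH 7, letting strong dilution lower the imidazole without dialysis. Support for this is limited to one chitinase, so if the rice enzyme remains silent, test one fresh batch at pH 5, 6 and 7.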